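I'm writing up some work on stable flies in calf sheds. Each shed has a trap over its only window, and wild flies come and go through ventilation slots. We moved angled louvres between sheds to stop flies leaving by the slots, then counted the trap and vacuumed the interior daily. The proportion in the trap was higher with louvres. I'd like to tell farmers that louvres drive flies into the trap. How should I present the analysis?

Hold that sentence until you have compared the numbers of flies. A louvre that stops flies leaving may also stop them arriving. As a matter of arithmetic, if trap and interior start equal and the interior count drops by a little over half, the proportion gains about 20 points with the trap catch unchanged. Neither your rotation nor a significant test on the proportion can tell that apart from diversion.

First, make a table of flies per shed-day in the trap, in the interior and in total, with and without louvres. Keep house flies and other species separate.

Second, fit a count model to each column, allowing for shed, date and calf group, and obtain louvred-to-open ratios with confidence intervals. Lead your paper with the trap ratio, since it answers whether more flies were caught.

Third, divide the raw trap ratio by the raw interior ratio. The result is the odds ratio for your pooled proportion, and showing both parts reveals where the change came from.

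Fourth, write the conclusion that fits. If the trap count increased and the total stayed level or grew, your explanation is plausible. If the interior count fell while the trap count stayed level or dropped, say, "Fewer flies were found inside, and we did not demonstrate increased trapping." A smaller total hints at exclusion, which farmers might welcome, but you have not measured arrivals. A wide interval also leaves room for a real trapping benefit.

Finally, examine any percentages based on trapless control sheds in the same way if those were louvred too. Give farmers the figures for sheds ventilated like theirs, noting that escaped flies went uncounted.

This caution comes from limited mosquito work on which labs disagree. Check it for stable flies in your own counts, and ideally film the slots to compare arrivals.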